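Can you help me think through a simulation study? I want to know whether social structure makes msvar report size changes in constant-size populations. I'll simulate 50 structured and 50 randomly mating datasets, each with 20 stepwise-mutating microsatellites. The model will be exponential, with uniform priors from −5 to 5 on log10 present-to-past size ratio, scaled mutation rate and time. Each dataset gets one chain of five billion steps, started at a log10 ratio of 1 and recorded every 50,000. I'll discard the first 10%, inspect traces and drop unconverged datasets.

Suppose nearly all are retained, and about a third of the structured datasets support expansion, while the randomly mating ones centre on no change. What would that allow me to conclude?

Because every population is simulated at constant size, any inferred expansion is spurious, and the question is what produces it. Your chains start at tenfold growth, so I would ask whether some simply stayed there. That would require them to remember their start after 500 million discarded steps, remain stuck for another 4.5 billion, and still give acceptable traces. The randomly mating datasets have the same start and centre on no change, which shows that the sampler readily leaves it. Even a weakly informative structured dataset should wander across your symmetric prior instead of settling on growth. The starting value is therefore a very unlikely explanation, and with nearly all datasets retained, exclusions cannot account for the contrast.

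You could conclude that the social structure you simulated generates genetic patterns that msvar mistakes for expansion. Under these settings, that happens in about a third of datasets, with a rough 95% interval of 20–47% given 50 replicates.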